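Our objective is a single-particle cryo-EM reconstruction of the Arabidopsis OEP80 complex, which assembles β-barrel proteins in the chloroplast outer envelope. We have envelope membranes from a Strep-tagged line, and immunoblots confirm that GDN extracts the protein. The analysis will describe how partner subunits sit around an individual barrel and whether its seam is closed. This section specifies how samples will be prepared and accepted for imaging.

Acceptance will depend on blue-native PAGE, because detergent-exposed barrels can pair artificially, confounding seam interpretation, and rejecting pairs computationally wastes particles. If such pairs appear, we will screen additives from 20 to 95 °C at 1 °C per minute, following aggregation and unfolding. Hits will be present from extraction through affinity elution and absent during size exclusion.

Our first candidate is 200 mM arginine, which favors single copies of the related fungal SAM complex but is unproven here. We will adopt the lowest dose giving mostly single, complete complexes after concentration, judged against an untreated preparation.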